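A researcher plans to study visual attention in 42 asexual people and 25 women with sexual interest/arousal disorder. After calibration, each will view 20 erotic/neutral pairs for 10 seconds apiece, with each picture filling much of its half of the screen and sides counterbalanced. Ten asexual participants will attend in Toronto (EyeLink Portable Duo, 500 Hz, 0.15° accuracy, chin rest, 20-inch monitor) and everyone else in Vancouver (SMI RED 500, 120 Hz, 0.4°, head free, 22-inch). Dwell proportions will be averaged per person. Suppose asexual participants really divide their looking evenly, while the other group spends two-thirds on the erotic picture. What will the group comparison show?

The obvious expectation is that the asexual group will spend about 50% of its picture-viewing time on the erotic image and the other group about 67%. That is a gap of roughly 17 percentage points, or up to about 1.7 seconds per trial.

The equipment could undo this if the two systems measured dwell differently enough, since only asexual participants use the Toronto tracker. However, the measurement is very coarse compared with what either instrument can resolve. Samples arrive every 2 milliseconds on one and about every 8 on the other, while fixations last a few hundred milliseconds and dwell accumulates over seconds. Errors of 0.15° and 0.4° are both tiny beside pictures spanning many degrees, so either system will tell which picture is being viewed on either monitor. Head-free recording may lose more samples, but losses that affect both pictures alike largely cancel in a proportion, and counterbalancing deals with any leftward or rightward offset.

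The allocation limits the effect further. Only 10 of the 42 asexual participants are tested in Toronto, so even an implausibly large bias of 10 percentage points there would move their group mean by only about 2.4 points. The other 32 use the same equipment as the entire comparison group.

Sampling variation is also unlikely to hide the difference. If individual averages have a standard deviation of roughly 15 points, as an illustrative figure, the standard error of the difference would be about 4 points, making the gap more than four standard errors wide.

The straightforward expectation holds. The comparison should show asexual participants dividing their looking about evenly, and women with sexual interest/arousal disorder looking about twice as long at the erotic picture as at the neutral one, with a clear difference between the groups.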